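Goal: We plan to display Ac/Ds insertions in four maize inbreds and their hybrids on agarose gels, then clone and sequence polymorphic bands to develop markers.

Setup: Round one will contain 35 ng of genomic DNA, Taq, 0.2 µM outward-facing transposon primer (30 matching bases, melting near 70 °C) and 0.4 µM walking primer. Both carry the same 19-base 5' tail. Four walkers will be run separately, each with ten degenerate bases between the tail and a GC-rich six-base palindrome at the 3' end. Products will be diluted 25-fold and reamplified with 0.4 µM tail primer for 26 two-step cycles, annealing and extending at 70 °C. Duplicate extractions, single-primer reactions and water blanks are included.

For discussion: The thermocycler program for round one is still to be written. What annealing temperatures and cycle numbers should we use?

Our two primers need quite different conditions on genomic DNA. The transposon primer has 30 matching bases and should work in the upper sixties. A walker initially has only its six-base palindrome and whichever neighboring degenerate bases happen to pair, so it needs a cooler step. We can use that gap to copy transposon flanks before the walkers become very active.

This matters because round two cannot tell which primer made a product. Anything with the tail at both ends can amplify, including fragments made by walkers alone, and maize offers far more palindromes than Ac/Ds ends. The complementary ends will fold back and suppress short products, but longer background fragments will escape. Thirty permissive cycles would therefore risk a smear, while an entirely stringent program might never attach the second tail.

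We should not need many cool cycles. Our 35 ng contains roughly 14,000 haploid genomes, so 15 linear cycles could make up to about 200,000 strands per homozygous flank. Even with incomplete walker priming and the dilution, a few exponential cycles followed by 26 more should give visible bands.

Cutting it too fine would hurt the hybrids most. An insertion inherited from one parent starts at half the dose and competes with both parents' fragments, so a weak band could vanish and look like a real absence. Would extra cool cycles protect those bands, though? A true junction needs just one walker priming event on a flank we have already copied, while background needs two in succession. Every further permissive cycle makes more walker-primed genomic strands and gives the earlier ones another chance to acquire a second tail. We would risk burying a weak hybrid band under products that round two amplifies equally well. A twofold shortage of template is worth only about one cycle of amplification, so yield is better left to round two, and the planned duplicates will reveal erratic dropout.

We should denature at 95 °C for two minutes, then run 20 cycles of 95 °C for 15 seconds, 68 °C for 20 seconds and 72 °C for 90 seconds. We then run only three cycles with annealing at 55 °C for 30 seconds, finishing with two minutes at 72 °C. That lower temperature is a starting estimate. If a walker alone gives bands or a heavy smear, we should reduce its permissive cycles to two.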